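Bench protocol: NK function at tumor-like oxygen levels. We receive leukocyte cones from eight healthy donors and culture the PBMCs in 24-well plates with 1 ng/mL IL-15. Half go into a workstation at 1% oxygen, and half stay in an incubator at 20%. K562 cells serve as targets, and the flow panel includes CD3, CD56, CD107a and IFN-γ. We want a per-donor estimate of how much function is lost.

1. **Book the flow challenge for day 3, and keep the PBMCs whole.** This choice matters most. Both markers are suppressed then, whereas a week gives roughly equal CD107a and more IFN-γ in hypoxia. The likely reason for the reversal is that control NK cells divide and lose cytokine output while hypoxic cells scarcely divide. Division accounts less well for the CD107a change.

2. **Keep the preparation and target fixed.** Enriched NK cells show little oxygen effect against K562 on either day. Antibody-coated targets reveal reduced day 3 degranulation in both preparations, but no clear IFN-γ loss.

3. **Incubate with targets for five hours at each plate's own oxygen level.** This avoids reoxygenating cells during the measurement. Include wells without targets to measure background.

4. **Calculate each donor's ratio from the percentages of positive NK cells.** Use (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Tabulate both arms alongside it, since a falling denominator can pass for recovery.

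5. **Run the first three cones on both days 3 and 7.** Apply a division-tracking dye before seeding, which needs no additional wells. Wherever hypoxic IFN-γ is higher, compare cells that have divided equally often. A narrower gap implicates proliferation. Do the same before comparing donor groups, whose growth rates may differ.

6. **Assay K562 death before calling cytotoxicity intact.** Killing begins falling by day 3 and is still poor on day 7, when CD107a looks normal. Granzyme B and TRAIL also fall, so granzyme B staining offers support when a cone yields few cells.

7. **Use the pilot to set your expectations.** The evidence is narrow and supports directions only, and day 3 is simply the better of two times. It comes from pressurized hypoxic culture, which can raise degranulation, so our workstation may differ. Redo the timing for high-dose IL-15 or feeder-expanded cells, which keep more killing capacity in hypoxia.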